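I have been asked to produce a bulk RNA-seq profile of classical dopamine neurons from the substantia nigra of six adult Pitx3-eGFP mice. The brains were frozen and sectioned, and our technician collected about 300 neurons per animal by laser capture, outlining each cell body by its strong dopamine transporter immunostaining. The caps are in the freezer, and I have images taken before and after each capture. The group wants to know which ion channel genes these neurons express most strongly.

Can I treat each animal's material as one dopamine neuron sample?

The mouse line makes me pause. Pitx3-eGFP also labels mostly medial neurons with little dopamine transporter (Dat), and roughly half of those are not dopaminergic. When adult tissue is dissociated and sorted on GFP, Dat-low cells can go from about a tenth of labelled cells to half or more. A pool made that way needs a second identity criterion and a comparison with intact tissue.

These cells, however, were picked from sections by their transporter staining. GFP did not decide what went into the tube, and no neuron had to survive dissociation to be collected. There is no sorting bias to estimate, so I can use the ordinary laser capture workflow.

1. I will review the images to confirm that the outlined cells lifted and that similar nigral levels were sampled in every mouse.
2. I will combine caps within each animal, keeping six biological replicates.
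3. I will extract RNA with a low-input kit, treat it with DNase and assess its quality, since staining and capture can degrade it.
4. I will prepare all libraries in one batch, using a protocol suited to that quality.
5. After sequencing, I will check mapping rates, library complexity and agreement among animals.
6. I will rank channel genes by normalised abundance, accounting for transcript length if the libraries cover whole transcripts, and report those that are consistently high.

Laser capture takes in fragments of neighbouring cells, so I will confirm any surprising channel by in situ hybridisation, as I normally would. The report will describe the samples as nigral neurons with strong transporter staining, which is the population the group asked about. I can start the extractions tomorrow.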